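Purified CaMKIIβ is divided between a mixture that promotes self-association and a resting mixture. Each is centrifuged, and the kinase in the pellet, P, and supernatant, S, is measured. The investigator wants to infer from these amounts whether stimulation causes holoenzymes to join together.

Suppose a fraction c clusters, and the spin collects clusters with efficiency e and free holoenzymes with efficiency b. Then P/(P + S) = ce + (1 − c)b, exceeding the resting value by c(e − b).

At 16,000 × g, which suffices for CaMKIIα, β clusters mostly stay suspended, probably being smaller or looser. Thus e approaches b, hiding real clustering. Controls measure b but cannot raise e.

Therefore, pre-clear the stock at 100,000 × g for 45 min, then spin both reactions at 100,000 × g for 30 min, always at 4 °C, and compare their pelleted fractions.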